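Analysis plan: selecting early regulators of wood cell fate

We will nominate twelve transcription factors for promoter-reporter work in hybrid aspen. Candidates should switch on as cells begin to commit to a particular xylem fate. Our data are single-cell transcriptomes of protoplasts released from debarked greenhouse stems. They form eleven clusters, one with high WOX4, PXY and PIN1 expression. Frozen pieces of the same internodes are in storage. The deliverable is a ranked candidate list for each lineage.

The ranking depends on developmental direction, so we will establish endpoints first. Debarking removes most initials, and the WOX4/PXY/PIN1 cluster may be differentiating ray parenchyma. Using it as the root would make late ray genes look like early regulators. Hybridization signal near the cambium would not settle this, because rays extend through young xylem.

1. We will devote most effort to laser-microdissected references from the stored internodes. Fibers will come from transverse sections, visibly pitted vessels from tangential sections, and rays only from the center of tangential sections, avoiding overlap with fibers. Each type will have three replicates of about 1.6 square millimeters of 16-micrometer cryosections. Rays will need roughly sixfold more time.

2. We will correlate clusters with references across the transcriptome and count shared upregulated genes (adjusted P below 0.05, at least twofold enrichment). Labels will require agreement between both measures.

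3. We will verify photosynthesis genes in rays, expansins in vessels, and strong secondary-wall and monolignol expression in fibers. Moderate monolignol expression is compatible with rays.

4. We will inspect ANT and PEAR1. Their near absence would suggest that initials and phloem were lost, limiting how early our candidates can be.

5. We will trace endpoint genes backward, seeking separate ray and fusiform origins even if the UMAP looks continuous. Meristem gene sets should peak at the origins, and wall sets should rise toward vessels and fibers. We will compare this order with serial tangential sections, treating HD-ZIP III expression only as support.

6. We will then rank transcription factors by early induction within each lineage. This timing remains hypothetical without lineage tracing.

If dissection fails, photosynthesis expression plus tangential in situ signal following rays will make the marker-rich cluster a putative ray endpoint. Ambiguous lineages will remain unoriented and unranked. Evidence for the reversal comes from poplar and is mixed across laboratories, so we will test for it in our own data before selecting candidates.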